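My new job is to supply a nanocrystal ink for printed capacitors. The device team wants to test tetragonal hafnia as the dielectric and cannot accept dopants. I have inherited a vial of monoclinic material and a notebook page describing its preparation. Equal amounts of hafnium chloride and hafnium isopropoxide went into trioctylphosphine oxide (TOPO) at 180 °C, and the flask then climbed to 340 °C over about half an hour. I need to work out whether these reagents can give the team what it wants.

That half-hour climb with the precursors already in the flask is what catches my eye. Crystals probably nucleate between 200 and 340 °C, where they tend to lengthen into monoclinic rods, so capping the final temperature cannot help. Skipping that stretch gives rounded particles whose surface energy is thought to stabilize the tetragonal phase.

I will keep the reagents and change the order. In the glovebox, I will mix 0.64 g of HfCl4 with 0.95 g of hafnium isopropoxide isopropanol adduct and seal them in a transfer vessel. Only when 10 g of degassed TOPO has reached 340 °C will I tip in all the powder, stirring hard against an argon counterflow. The vapors are flammable and corrosive, so I need the hood and a shield. I will try two hours, cool to about 80 °C, and wash with acetone. For slightly finer dots, I can add at 390 °C.

Survival of the phase through film processing is untested, so I will run diffraction on the powder and again after ligand removal and annealing.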